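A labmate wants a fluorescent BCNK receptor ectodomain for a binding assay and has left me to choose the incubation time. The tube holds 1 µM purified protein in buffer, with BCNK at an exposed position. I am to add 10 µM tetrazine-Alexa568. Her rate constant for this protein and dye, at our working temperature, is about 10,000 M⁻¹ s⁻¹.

Can I trust the ordinary rate equation? I would hesitate on live cells, where labeling can slow after an early burst and leave only around a fifth of sites stained. Findings on that vary from lab to lab, so there I would check the fraction against a brightness-calibrated reference.

This protein, though, is purified and dissolved in buffer, and the rate constant applies to those very conditions. There is no cell surface involved and no cell health to protect. Solution kinetics is the right tool.

Dye is in tenfold excess, so I can treat its concentration as roughly constant and use f = 1 − exp(−k[dye]t). Here k[dye] = 10,000 × 0.00001 = 0.1 s⁻¹, giving a half-time of about seven seconds. Reactive sites should be more than 99% labeled within a minute.

I will allow five minutes, remove free dye on a desalting column, and record the usual dye-to-protein ratio by absorbance, correcting for the dye's contribution at 280 nm. Then the sample can go into her assay.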